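Under the electron microscope, a reversed DNA replication fork has four arms. Such forks become commoner in BRCA-deficient cells given mirin, which blocks their degradation. Mirin may also steer forks into reversal, so the increase can overstate how many were being destroyed.

Capsaicin similarly exaggerates the role of sensory nerves in widening blood vessels, because silencing them with it also suppresses the vessel lining's own dilator, nitric oxide. In each case, the risk is that two effects push the same way and are reported as one.

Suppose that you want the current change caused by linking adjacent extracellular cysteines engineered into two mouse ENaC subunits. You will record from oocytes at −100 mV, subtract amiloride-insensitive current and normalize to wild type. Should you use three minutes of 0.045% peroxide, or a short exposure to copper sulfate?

Either estimate attributes a whole response to one action, and will grow if another reinforces it. Here linking is the intended action, while damage to individual thiols corresponds to the extra forks or lost nitric oxide. Wild type misses it, making the link look too powerful.

Prefer copper. Peroxide can inhibit strongly through one unpaired cysteine, without DTT reversal, whereas copper can link the pair and spare the controls. Only one pair supports this, so verify yours.

1. Include wild type, both singles and the double mutant.
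2. Perfuse 1 µM copper sulfate for about 40 seconds.
3. Wash, then give 10 mM DTT for one minute.
4. Report inhibition unique to the double mutant that withstands washing but not DTT.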